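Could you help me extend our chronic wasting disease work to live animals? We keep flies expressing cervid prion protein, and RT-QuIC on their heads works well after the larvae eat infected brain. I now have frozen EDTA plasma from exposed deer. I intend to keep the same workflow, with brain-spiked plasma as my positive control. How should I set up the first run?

Change your endpoint to climbing and survival. Flies fed infected plasma can deteriorate early without detectable seeding, and a brain spike would hide that failure by giving you a working control. Use EDTA plasma from confirmed infected and uninfected deer, stored like your samples. Feed everything to flies with and without prion protein, keeping the driver identical. Measure climbing repeatedly and fit one slope per vial. Significantly steeper decline than with uninfected plasma, confined to the expressing flies, is a presumptive positive whatever fly RT-QuIC says. Earlier death supports it. Field accuracy is unknown, so verify positives independently in the deer.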